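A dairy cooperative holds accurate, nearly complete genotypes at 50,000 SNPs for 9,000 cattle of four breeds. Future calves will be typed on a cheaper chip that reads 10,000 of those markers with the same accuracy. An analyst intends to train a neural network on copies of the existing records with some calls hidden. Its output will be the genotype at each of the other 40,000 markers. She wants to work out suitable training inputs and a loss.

Inheritance gives a calf a vector g of allele counts. The cheap chip reads a fixed set S, so the observed record x equals g inside S and is missing elsewhere, apart from rare errors.

The required quantity is P(gⱼ | x) for each marker j outside S. Hiding those markers in a complete record produces just such an x, together with the correct answers. Maximizing the probability assigned to each answer gives the loss

L = −Σ log P(gⱼ | x),

summed over hidden markers.

Masking falls short when a contrastive encoder must learn ancestry by matching two views of one animal. Exact visible calls may let it match fingerprints, and unflagged allele flips become the better main augmentation. Here, however, the output is the hidden genotypes themselves. There are no views to match, and exact neighboring calls carry the linkage information needed. Heavy flipping would damage it.

The analyst should therefore mask to the chip's layout, minimize L, and compare predicted with measured genotypes in held-out cattle, by breed and allele frequency.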